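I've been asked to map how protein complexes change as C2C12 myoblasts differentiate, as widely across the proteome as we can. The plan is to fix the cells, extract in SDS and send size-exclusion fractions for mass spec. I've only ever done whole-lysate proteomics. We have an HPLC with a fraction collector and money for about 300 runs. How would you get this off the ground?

I'd start with a small pilot, because only complexes you crosslink efficiently will survive SDS.

1. Fix PBS-washed myoblasts and myotubes with 0.25, 0.5, 1 and 2% formaldehyde for 10 minutes, plus 4 and 6% for 30 minutes, then quench with 250 mM Tris.
2. Extract in 1 to 2% SDS, sonicate and clarify. Avoid boiling, which reverses crosslinks, and check the pellet for losses.
3. Use a wide-pore column (500 to 1,000 Å) with 0.1 to 0.2% SDS at room temperature. Cold and potassium both precipitate SDS.
4. Blot fractions for known cytosolic, nuclear and mitochondrial complexes against an unfixed control. Include the small mitoribosomal subunit or Complex I, since complexes in or facing the mitochondrial matrix may fall apart at doses that preserve the others. Choose the lowest dose that shifts most markers into earlier fractions without piling them into the void.
5. Compare days 0 and 5, with three biological replicates and 40 fractions each. That takes 240 runs, leaving 60 for the pilot, unfixed controls, whole lysates and repeats.
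6. Reverse the crosslinks at 95°C for 30 minutes, clean up with SP3 or S-Trap, digest and acquire by DIA, alternating conditions between fraction series.
7. Analyse with CCprofiler or PrInCE, benchmarking against CORUM. Use the whole lysates to separate abundance changes from assembly changes.

If timing matters more than resolution, use three stages with 28 fractions each. If crosslinking proves patchy, native SEC is better established, though it loses weak interactions. If only the matrix markers stay monomeric, follow those complexes natively, since mitochondria remodel during differentiation.

Check myosin heavy chain staining before each harvest, since unfused cells dilute real differences.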